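Molecules often bind with help from their surroundings, which provide extra contacts or maintain a working shape. An assay that omits this help can report little or nothing for a real interaction.

Antibodies against the malaria parasite's coat protein, for instance, prompt white blood cells to swallow live parasites at doses that do almost nothing for beads coated with that protein. The densely packed natural coat may be responsible, although differences in handling could contribute.

Likewise, some nanobodies, which are small antibody fragments, recognise a receptor on cells only while a particular drug sits in it. A nanobody can touch both drug and receptor, and staining without the drug scores it as a failure. The mechanisms need not be alike, but each time the simpler test undersells the binder.

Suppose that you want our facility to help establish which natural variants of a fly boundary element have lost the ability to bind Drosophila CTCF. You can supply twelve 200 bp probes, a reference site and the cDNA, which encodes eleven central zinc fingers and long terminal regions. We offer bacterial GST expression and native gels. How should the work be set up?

Your first decision is how much of the protein to order. Fingers alone would be the simpler test here, with the terminal regions omitted much as the natural coat or the drug was. They fail to shift some sites that intact CTCF binds, possibly because outside residues assist binding or because the fragment folds less well. You could therefore report a loss of binding in a variant that retains it.

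Request full-length GST-CTCF. E. coli makes enough active protein for gel shifts, and if the roughly 120 kDa fusion degrades, we will try cooler induction first. Begin with 0.2 µg per reaction, bind for 15 minutes at room temperature, and run a 3.5% native gel at 4°C and 12 V/cm for three hours. Include GST alone and an unrelated probe. Treat any fingers-only negative as unresolved, and report a variant as nonbinding only if it stays unshifted across a full-length titration that shifts the reference.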